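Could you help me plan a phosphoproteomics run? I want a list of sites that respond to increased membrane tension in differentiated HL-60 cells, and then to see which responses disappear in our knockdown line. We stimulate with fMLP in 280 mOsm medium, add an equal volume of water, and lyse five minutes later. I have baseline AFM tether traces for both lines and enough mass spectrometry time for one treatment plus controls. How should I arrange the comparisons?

Membrane tension does not rise in proportion to dilution. Stimulated HL-60 cells can keep both their tether force and their polarity at the 140 mOsm your recipe produces, so your list could describe cells whose tension never measurably rose. Settle the dose before making lysates.

1. Prepare a series including 280, 140, 100 and 70 mOsm. For volume V, add V(C₀/C − 1) of water to go from osmolarity C₀ to C. Reaching 70 takes three volumes. Include fMLP so that its concentration stays fixed.
2. Inspect the cells. Surviving leading edges suggest that they are still compensating.
3. Pull tethers from the same cells before dilution and five minutes afterward. Touch with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, retract 10 µm, and hold. Record the force step F at breakage.
4. Exclude multistep traces, which indicate several tethers, and tethers lasting over 15 seconds, in which actin polymerizes.
5. Calculate apparent tension as T = F²/(8π²B), taking B as 2.7 × 10⁻¹⁹ J.
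6. Use the mildest dose that reproducibly raises force within cells. At 70 mOsm, expect lost polarity and roughly doubled tension. Laboratories report mixed results, so let your own measurements decide.

Then submit both lines, each with shocked samples and controls given the same volume of isotonic medium. Compare their baseline tensions too, since a strong shock can bring different genotypes to a similar value. Before committing the samples, check that WAVE2 leaves the membrane and Akt S473 phosphorylation increases.

Severe dilution changes more than tension. Confirm your leading sites with a 40% radial substrate stretch, using cells plated on an already stretched substrate as the control.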